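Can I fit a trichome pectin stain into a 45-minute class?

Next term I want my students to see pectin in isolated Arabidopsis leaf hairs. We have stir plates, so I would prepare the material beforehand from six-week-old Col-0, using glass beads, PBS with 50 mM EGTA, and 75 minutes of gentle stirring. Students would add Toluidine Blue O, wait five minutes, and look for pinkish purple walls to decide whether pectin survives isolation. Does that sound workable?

It will fit if you start the staining before they arrive. Hairs released on a stir plate need around an hour in Toluidine Blue O. With only five minutes, most will be see-through or weakly tinted, and your students will wrongly decide that isolation removed the pectin. Set out a separate tube stained with Ruthenium Red too. Its even red lets them confirm that pectin remains, although they can't tell from it that none was lost.

If you want them to add the dye themselves, borrow a vortexer and release the trichomes with beads in the same buffer for 3 × 30 seconds. Most of those turn pinkish purple in five minutes.

All this comes from looking at slides rather than measuring them, so do a dry run. Vortex half of a stirred batch with beads for those same three bursts, then inspect both halves after 5 and 60 minutes of staining. Unless your stirred half is already colored at five, put the class material into the dye an hour before the students are due to view it.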